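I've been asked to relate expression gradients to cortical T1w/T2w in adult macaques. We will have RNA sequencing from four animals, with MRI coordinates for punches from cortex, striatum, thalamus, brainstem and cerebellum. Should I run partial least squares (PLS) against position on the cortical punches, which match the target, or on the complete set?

Matching the target feels tidy, but it means estimating a direction from a narrow slice of the available variation. If the trend extends beyond that slice, distant and dissimilar samples probably help to fix its direction. In adult humans, whole-brain fitting can explain cortical myelination better, perhaps because cortex lies along brain-wide axes. Here, the deep and hindbrain punches could provide that help, and dropping them could make expression look less informative than it is. For macaques, this is only a suspicion.

I'll take the complete set, correct animal effects across structures together, and fit against standardized (|x|, y, z). Cross-validation will set the component count. I'll restrict to cortex only when mapping scores onto the surface. Then I'll repeat with cortical punches alone and bootstrap the R² difference, which should favour the complete set if the benefit carries over.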